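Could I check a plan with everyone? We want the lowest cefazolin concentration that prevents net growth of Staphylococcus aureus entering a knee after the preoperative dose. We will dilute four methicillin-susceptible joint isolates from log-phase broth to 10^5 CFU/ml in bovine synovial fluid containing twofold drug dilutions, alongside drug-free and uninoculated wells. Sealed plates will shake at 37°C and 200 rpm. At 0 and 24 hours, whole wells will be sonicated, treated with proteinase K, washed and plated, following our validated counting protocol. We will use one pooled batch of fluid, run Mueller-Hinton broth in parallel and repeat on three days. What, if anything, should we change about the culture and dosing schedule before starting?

You are modeling bacteria that arrive in a joint where cefazolin is already present, so the order of exposure matters first. Staphylococci clump in synovial fluid, and established clumps can tolerate much more drug, although findings on how clump size and timing affect this vary between labs. Your log-phase cells meet fluid and drug together, which fits the question. Letting them aggregate beforehand would move you toward modeling an established infection.

The inoculum is probably larger than a surgical contamination. At a hundred times more, beta-lactamase in some isolates could push the required concentration up sharply. At a hundred times less, I would expect a similar or slightly lower threshold, with noisier counts. Your density should sit on the flatter part of that curve.

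Shaking could change clump size, with gentle motion bringing cells together and vigorous motion breaking them apart. But the drug starts acting while those clumps are forming, and your whole-well dispersal and washing address both undercounting and carryover. I see little reason to change the speed.

Duration deserves more thought. A reading at a few hours could mistake adaptation to the fluid for inhibition, while several days would invite drug decay and regrowth. Twenty-four hours falls sensibly between them. Concentrations in a patient decline much sooner, but imitating that would obscure the fixed threshold you want. Protein binding is part of the fluid's effect, so your result will be a total concentration in this bovine pool.

What remains uncertain is how well these isolates multiply in that pool. Cefazolin needs growing cells, and if untreated counts stay flat, no net growth tells you nothing about the drug. Your drug-free wells already reveal that, with the broth distinguishing a poor medium from a poor inoculum.

I would run the culture and dosing schedule unchanged. On the first day's counts, confirm that each isolate increases roughly tenfold or more in drug-free synovial fluid before interpreting its threshold. I am fairly confident the design will answer your question to within about one twofold dilution.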